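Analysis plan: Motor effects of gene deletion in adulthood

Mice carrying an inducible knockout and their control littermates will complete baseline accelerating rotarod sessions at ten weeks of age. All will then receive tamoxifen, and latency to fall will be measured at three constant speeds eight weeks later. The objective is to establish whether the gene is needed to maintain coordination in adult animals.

A quick reading of equal latencies would declare the gene dispensable, overlooking that the baseline itself trains the mice. Despite matched exposure and a changed protocol, knockouts might use that skill to conceal impairment at all three speeds.

We will therefore randomly assign half of each genotype to skip the baseline, and test everyone at eighteen weeks. The primary comparison will use these naive mice. Because masking is not established for this design, we will also estimate the interaction between genotype and experience. Any null among baseline-tested mice will be labelled as obtained after training.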